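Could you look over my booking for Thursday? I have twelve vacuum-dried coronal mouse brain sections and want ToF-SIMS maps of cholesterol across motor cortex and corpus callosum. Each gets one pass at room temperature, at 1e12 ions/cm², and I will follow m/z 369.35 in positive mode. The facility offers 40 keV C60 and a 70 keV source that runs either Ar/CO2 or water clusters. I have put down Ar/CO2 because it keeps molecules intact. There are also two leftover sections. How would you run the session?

I would change the booking to water clusters, because you need the cortex. Ar/CO2 does fragment cholesterol less than C60, but counts at a fixed dose also depend on how much each impact ejects and ionises. Under your conditions, expect 40 keV C60 to give more m/z 369 than Ar/CO2 in both regions. Ar/CO2 can leave grey matter almost empty. C60 gives excellent tissue signal in some labs and nearly misses grey matter in others, whereas water enhances ionisation and shows both tissue types clearly.

1. Set the cluster size with n = beam energy / (target energy per mass × mean constituent mass). For water in positive mode, 70,000 eV / (0.20 eV/u × 18 u) gives roughly 20,000 molecules.

2. Use your leftover sections to try water and C60 on fresh, equivalent areas at the same dose. Do this before touching the twelve. Water leads on pure cholesterol films, but that lead may not carry over to brain on your instrument, and the rankings have had little replication.

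3. For each beam, take about five areas in cortex and five in corpus callosum. Calculate yield = counts / (dose × area), and average within each region.

4. Keep water unless C60 serves you better in cortex as well as white matter. If you intend to compare abundance between regions, favour water anyway, since it appears less prone to matrix effects.

5. Inspect each map as it arrives. Cholesterol should appear throughout, so a nearly blank cortex under C60 calls for a repeat with water. Check the corpus callosum-to-cortex ratio against independently measured concentrations before interpreting it.

If you later add negative mode for m/z 385.35, use water at about 0.35 eV/u, because both other beams are weak in grey matter there. Depth profiling would need its own beam check, as damage accumulates with dose.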